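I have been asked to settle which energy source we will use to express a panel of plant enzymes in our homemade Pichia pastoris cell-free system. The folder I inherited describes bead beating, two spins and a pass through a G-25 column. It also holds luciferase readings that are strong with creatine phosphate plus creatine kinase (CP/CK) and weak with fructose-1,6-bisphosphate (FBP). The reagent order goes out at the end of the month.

What does each source need? CP/CK brings its own enzyme. FBP needs the lysate's glycolysis, and our column probably removes small molecules that this pathway uses. Before rejecting FBP, I must remake the lysate without the column. In Pichia that can reverse the ranking, with FBP giving about twice the CP/CK yield. Topping up our old stock with NAD and phosphate is tempting, but does not appear to be a substitute.

I will resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. After two cold 15-second cycles with 0.5 mm zirconia beads, I will spin at 1,500 g for five minutes and 8,000 g for ten.

Only half goes over the column. Both halves get tested with each source at 20 mM, using 35% lysate, the same luciferase template and no-template controls. This is the test that matters most, especially as the evidence for the twofold gain is thin.

Does the crude half need supplements? I will run all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate, keeping only what helps. NAD can actually lower the yield.

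FBP interacts with magnesium, buffer and nucleotides, so I will vary them together, along with potassium, in a central composite design with squared and pairwise terms. I can start around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK deserves its own tuning.

Last, I will check lack of fit and predicted R², then repeat the recipe in independent lysates. If crude lysate with FBP matches or beats our best CP/CK, I order FBP. If the enzyme assays turn out to require desalted lysate, we keep CP/CK.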